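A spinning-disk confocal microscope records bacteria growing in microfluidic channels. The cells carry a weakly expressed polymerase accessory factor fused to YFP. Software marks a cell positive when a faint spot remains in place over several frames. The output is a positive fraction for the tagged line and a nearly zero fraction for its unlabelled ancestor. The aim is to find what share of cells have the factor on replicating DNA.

Consider the ways a cell becomes positive. It has a detectable bound cluster with probability p, or a background spot with probability b. If these are independent, a negative cell must escape both, so the observed fraction f obeys

1 − f = (1 − p)(1 − b), which gives p = (f − b)/(1 − b).

Everything therefore depends on b. The ancestor supplies only noise and autofluorescence, but free YFP can itself yield stationary-looking spots at fork-like positions, sometimes in about 30% of cells. Setting b to zero would then turn no binding into 30% binding. Experience differs between laboratories and instruments, so measure b in these channels, using YFP alone under the factor's own transcription and translation signals.

The equation leaves three things open. Replicates must show that f − b exceeds day-to-day scatter. Non-replicating cells must lose the excess, or it could reflect nonspecific binding or slow diffusion. Finally, replisome subunits of known stoichiometry must establish how many copies are detectable, since p near zero excludes neither fewer copies nor brief visits.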